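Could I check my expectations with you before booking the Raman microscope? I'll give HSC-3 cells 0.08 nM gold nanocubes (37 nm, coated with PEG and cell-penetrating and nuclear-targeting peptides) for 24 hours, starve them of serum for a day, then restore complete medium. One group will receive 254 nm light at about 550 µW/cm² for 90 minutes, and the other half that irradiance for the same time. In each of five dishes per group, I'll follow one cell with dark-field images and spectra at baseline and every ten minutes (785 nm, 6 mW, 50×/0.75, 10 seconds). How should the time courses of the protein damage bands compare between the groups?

Let me start with dose. At 550 µW/cm², each ten minutes delivers 0.33 J/cm², reaching about 3 J/cm² at 90 minutes, while the other group reaches about 1.5 J/cm². Both are heavy exposures at 254 nm, enough to expect disulfide cleavage, damage to aromatic residues and the protein changes that accompany cell death. Over a mere twofold range of irradiance, the photochemistry should mostly follow accumulated dose.

Could the Raman laser be doing the damage, given that you keep focusing it on a cell full of gold? Six milliwatts in a spot about a micrometre across is intense, but cells absorb little at 785 nm, and 37 nm cubes resonate far away, at roughly 540 nm. I'd estimate heating of the order of a degree for an isolated cube. The clusters that enhance your spectra will get warmer, but that heat is local and clears almost immediately, so it won't build up across ten 10-second exposures spaced ten minutes apart. Both groups also get the same gold and the same laser schedule. To erase the difference between them, the laser damage would have to dominate that from a lethal ultraviolet dose across the whole cell, which is unlikely with such brief, sparse sampling.

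So I'd expect the same bands to change in the same direction in both groups, most likely including a loss of the disulfide band near 500 cm⁻¹ and changes in the aromatic and amide bands. Normalise each cell to its own baseline, since enhancement varies between cells. The full-irradiance group should change earlier and faster, with the half-irradiance group taking roughly twice as long to reach the same point, so that its 60-minute spectra resemble the other group's at about 30 minutes. Later changes driven by cell death will scale less exactly, and the gap will narrow if the bands plateau, but the curves should roughly overlap when plotted against dose.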